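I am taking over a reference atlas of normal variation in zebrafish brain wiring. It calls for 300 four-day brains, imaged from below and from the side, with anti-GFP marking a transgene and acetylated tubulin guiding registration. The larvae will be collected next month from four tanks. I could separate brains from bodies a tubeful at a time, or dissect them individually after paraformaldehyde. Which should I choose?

The second route charges me the same effort for every added specimen. When a project's value lies in its numbers, that kind of cost tends to shrink the project. Three hundred dissections at roughly five minutes apiece come to twenty-five hours, and if I stopped early, the atlas would miss uncommon wiring patterns.

Working by the tubeful depends on the fixative, so I must decide before collection. Trichloroacetic acid (TCA) does not cross-link proteins, and probably leaves connective tissue more open to digestion. Larvae fixed in it and given a little time in collagenase break up on swirling, with their brains intact. The price is poor bright-field detail and damage to some antigens, but both of my markers stain well.

I will take the batch route. The larvae go into 2% TCA in phosphate-buffered saline (PBS) with 1% Triton X-100, overnight at 4°C. After washing, they get 1 mg/mL collagenase in PBS, stopped by washes when they begin to crumble or at 20 minutes, and then a gentle swirl. Quality relative to dissection has not been measured, so I will first check a small batch for unbroken commissures and retention of every region the atlas covers.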